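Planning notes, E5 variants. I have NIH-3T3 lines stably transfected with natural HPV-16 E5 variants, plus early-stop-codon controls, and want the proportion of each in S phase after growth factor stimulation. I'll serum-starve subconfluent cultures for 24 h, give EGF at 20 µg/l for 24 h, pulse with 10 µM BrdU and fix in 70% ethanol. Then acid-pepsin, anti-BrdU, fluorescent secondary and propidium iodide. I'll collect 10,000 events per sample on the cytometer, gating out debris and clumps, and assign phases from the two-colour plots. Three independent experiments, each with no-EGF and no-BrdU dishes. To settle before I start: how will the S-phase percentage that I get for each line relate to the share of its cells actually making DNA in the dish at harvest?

Your readout depends on whether a cell incorporates BrdU during the pulse, so I first asked whether cytometry could miss an E5 effect that tritiated thymidine would reveal. That is a reasonable worry with propidium iodide alone, where early and late S overlap G1 and G2. BrdU, however, enters DNA by the same route as thymidine and lifts those cells clear of both peaks. Bulk thymidine counts also reflect synthesis rate and cell number, so their fold changes could differ without your percentage being wrong. Your no-BrdU dishes will show the background against which to judge labelling.

Pulse length also matters, because cells that finish S during labelling remain positive. With a 30-minute pulse and an S phase of roughly eight hours, the excess is around 6% of the value, so a true 30% might read as 32%. It would take a pulse of several hours to distort the result seriously.

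Each line's percentage should therefore closely match the share of its cells making DNA at harvest. Sampling error from 10,000 events is about one percentage point or less at 95% confidence. Use the same pulse of about 30 minutes throughout, fix promptly, and go ahead as planned.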